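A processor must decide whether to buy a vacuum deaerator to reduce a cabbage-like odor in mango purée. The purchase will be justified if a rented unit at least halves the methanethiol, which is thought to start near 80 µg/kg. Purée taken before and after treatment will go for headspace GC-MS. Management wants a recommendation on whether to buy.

Question 1. How could routine probe sampling lead to the wrong decision?

Steel-cored HiSorb probes can overlook methanethiol spiked into mango purée at several times the expected level. Both streams could look empty, making an effective deaerator seem pointless.

Question 2. What sampling would reveal a halving?

Hang one thin-film SPME device and one glass-jacketed PDMS stir bar over 3 g of purée with internal standard in a sealed 20 mL vial. Extract at 40 °C for 150 minutes and desorb them together. This reaches about 5 µg/kg, so matrix standards from 5 to 100 µg/kg cover the decision.

Question 3. What must be established before advising management?

Recovery must be shown on site, since labs differ in their results and this thiol is native. Test the pair against the probe in triplicate, on plain purée and on purée with methanethiol alone added at 10 and 100 µg/kg. With recovery confirmed, divide the treated concentration by the untreated one, and recommend buying at a ratio of 0.5 or less.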